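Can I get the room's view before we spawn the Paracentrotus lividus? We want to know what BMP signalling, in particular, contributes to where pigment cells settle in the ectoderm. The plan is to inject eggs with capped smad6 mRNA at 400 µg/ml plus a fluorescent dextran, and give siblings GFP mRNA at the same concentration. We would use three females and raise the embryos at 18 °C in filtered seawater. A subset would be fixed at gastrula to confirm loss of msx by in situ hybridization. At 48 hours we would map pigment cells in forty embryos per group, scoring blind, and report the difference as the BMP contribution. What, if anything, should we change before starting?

Three females, sibling controls and blind scoring should reveal a substantial change in pigment cell position, provided you compare within each female. The dextran identifies injected embryos, GFP controls reasonably for RNA load, and 18 °C is suitable. By 48 hours, pigment cells should have entered the ectoderm. None of that worries me.

The harder step is calling the whole difference a BMP contribution. Smad6 owes its reputation as a BMP-selective inhibitor largely to vertebrate systems, and that selectivity is a preference that can weaken with overexpression. You would be supplying a substantial dose throughout a sea urchin egg, before Nodal signalling through related receptors establishes the oral side. Inhibition of Nodal is therefore a real risk, though I cannot say that it happens at your dose.

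That matters particularly here, because Nodal specifies the oral ectoderm that pigment cells normally avoid, and restricts pigment fate within the mesoderm. Inhibiting it could change both how many pigment cells form and where they can settle.

Your msx stain would not expose the problem. Nodal switches on bmp2/4, whose product then activates msx on the aboral side, so msx should disappear whether you block BMP alone or Nodal as well. The validation could look perfect while the attribution was wrong. Lowering the Smad6 dose would not guarantee selectivity either, and might simply leave both pathways partly active. Removing the BMP ligand separates them more directly.

I would replace smad6 mRNA with a translation-blocking bmp2/4 morpholino, give siblings a matched control morpholino, and keep the rest of the design. In the gastrula subset, add a probe for the Nodal target chordin, and proceed with mapping only if msx is lost while chordin persists. Report the result as the effect of losing BMP2/4, including its role in patterning the ectoderm, since it will not establish direct guidance of the cells. I am confident that msx alone cannot support your original attribution, and fairly confident this change will give an interpretable answer.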